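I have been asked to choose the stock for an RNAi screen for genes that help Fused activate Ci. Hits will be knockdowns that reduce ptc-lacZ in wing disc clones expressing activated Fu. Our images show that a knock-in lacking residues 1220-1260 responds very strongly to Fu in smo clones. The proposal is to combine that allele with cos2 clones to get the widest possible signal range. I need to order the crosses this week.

The usual move is to stack two sensitizers, but here that probably erases the response I want to screen. This deletion removes S1230. Without Cos2, Fu stimulates intact Ci yet leaves variants missing a site cluster flat or lower, however hyperactive they are. Knocking down a Fu helper might then even brighten clones. I'll keep Cos2 with the deletion, or use wild-type Ci without Cos2. Since evidence for the inhibition is limited, I'll pilot matched clones with and without Fu, normalize to wild-type borders, test two-sided, and require a clear rise before screening.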